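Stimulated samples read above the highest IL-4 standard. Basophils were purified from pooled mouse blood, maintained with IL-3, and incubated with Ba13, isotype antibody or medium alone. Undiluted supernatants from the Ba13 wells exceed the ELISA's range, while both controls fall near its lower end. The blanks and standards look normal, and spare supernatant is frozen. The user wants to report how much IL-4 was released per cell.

These basophils came from blood, and Ba13 has clearly raised their signal above isotype. The stimulus can stay as it is, and the samples simply need dilution.

Ba13, which binds CD200R3, becomes a concern in unsorted enzymatic digests of mouse lung. In that material, 1 µg/mL may yield no increase in IL-4, oncostatin M or LIF even though the receptor's transcript is present. The remedy there is anti-FcεRIα (MAR-1) at 1 µg/mL, with collection at 3 hours to catch LIF and limit background. That pattern does not hold in every laboratory, so check both antibodies together if you later work with lung. It gives no reason to redesign a working blood assay.

Proceed in the usual way:

1. Thaw the spare supernatants on ice, mix gently, and spin down any debris.
2. Dilute the stimulated samples in the kit's recommended diluent. Fivefold, twentyfold and eightyfold dilutions make a reasonable first series.
3. Run them in duplicate with fresh standards and a culture medium blank. Include the undiluted controls on the same plate.
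4. Fit the curve as the manufacturer directs, and use only readings within its quantifiable range. Do not extrapolate from the original plate, because the signal flattens at high concentrations.
5. Multiply each reading by its dilution factor. Corrected values from different dilutions should agree within roughly 20%. If they do not, check pipetting and matrix interference.
6. Subtract the isotype concentration from the Ba13 concentration in pg/mL, multiply by the culture volume in mL, and divide by the number of viable basophils plated. This gives the average induced release in pg per cell.

Report that value with the antibody dose, incubation time, IL-3 conditions and cell purity. Count each independent blood pool as one biological replicate.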